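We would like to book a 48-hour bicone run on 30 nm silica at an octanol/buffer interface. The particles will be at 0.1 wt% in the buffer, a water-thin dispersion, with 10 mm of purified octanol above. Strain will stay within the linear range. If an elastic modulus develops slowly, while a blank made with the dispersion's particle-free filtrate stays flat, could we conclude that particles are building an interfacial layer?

Surface-active contamination is the first objection most people would make, but your filtrate blank addresses it.

A bicone does lump an interface together with anything heaped against it, so accumulation nearby can masquerade as attachment. For sediment to do this, gravity must carry it toward the boundary. That happens with silica dispersed in the upper octanol, where incoming water probably aggregates it and the growing pile raises the modulus for days.

Your silica starts in the lower liquid and is denser than it. Any aggregates will sink toward the floor of the cup, away from the interface, so they cannot build that pile.

Yes, the result you describe would support a particle layer forming at the interface. We will run sample and blank as requested, apply the standard correction for bulk drag, and report the interfacial modulus against time.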